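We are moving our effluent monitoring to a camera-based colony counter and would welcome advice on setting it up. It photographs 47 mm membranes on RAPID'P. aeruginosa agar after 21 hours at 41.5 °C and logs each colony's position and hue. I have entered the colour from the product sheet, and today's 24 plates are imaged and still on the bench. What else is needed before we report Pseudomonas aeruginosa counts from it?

Widen the hue window first, so that it takes in brown, green, blue and their mixtures. Your present setting will reject most effluent P. aeruginosa, because they tend to be tinged brown. The purely blue or green colonies it accepts will largely be other bacteria.

Then add a culture check, since a photograph cannot tell you whether a colony would grow without its membrane. On plates with 10–80 colonies, use the position map to streak each flagged colony directly onto new plates of the same agar, no more than eight to a plate. Repeat your incubation and base the count on streaks showing a target colour. Anticipate about three quarters growing. That includes nearly all the genuine colonies, so you remove many false calls for little more than a day's wait.

These proportions are provisional, and your camera needs its own validation. Subculture every colony from several membranes onto non-selective agar in parallel and identify them by MALDI-TOF. Tally true positives (TP), false positives (FP) and false negatives (FN) before and after restreaking. FP/(TP+FP) should drop markedly, while sensitivity, TP/(TP+FN), should hardly move.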